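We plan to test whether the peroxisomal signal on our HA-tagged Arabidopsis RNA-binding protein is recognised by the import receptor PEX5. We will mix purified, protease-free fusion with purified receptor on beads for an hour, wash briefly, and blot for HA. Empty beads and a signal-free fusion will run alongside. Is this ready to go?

Most people would worry about sticky protein, but your two controls cover that.

You are judging targeting by how much protein sits at a destination, which can mislead if something clears it away. The autophagy marker LC3, for instance, can fall under an effective stimulant because its destruction speeds up. In leaves, an HA-tagged fusion can carry RNA into peroxisomes while scarcely showing there itself, possibly because it is degraded or exported.

Either route needs machinery, and your tube has no protease, membrane or export apparatus. The band reports binding that survives the wash.

Run it as written, with equal inputs and identical washes. A band clearly above both controls shows that the receptor recognises the signal.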